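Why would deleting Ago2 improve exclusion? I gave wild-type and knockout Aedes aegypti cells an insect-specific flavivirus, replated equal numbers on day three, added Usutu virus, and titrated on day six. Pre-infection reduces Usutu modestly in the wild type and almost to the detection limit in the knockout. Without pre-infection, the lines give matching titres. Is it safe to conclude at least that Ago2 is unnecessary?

**Top answer:** Even that conclusion has to wait. Your leading untested explanation is that the first virus is destroying the knockouts. Without RNA interference, a benign infection can cost a culture over half its viability, and the resulting low titres could hide a complete loss of normal exclusion. Replating misses injury that develops afterwards, and your matching controls never contained the first virus.

Repeat the schedule with that virus alone, alongside mocks. Examine the cells through day six and measure viability as 100 × infected MTT signal / the same line's mock signal. Show this beside log10(challenge-only titre / pre-infected titre), flagging titres near the detection limit.

If the knockouts fare worse, say that their extra suppression probably reflects cytopathic effects and leaves Ago2's role open. Suppression of an unrelated challenger only in the sick cultures would point the same way. If both lines stay comparably healthy, your conclusion becomes defensible.

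The evidence behind this warning is narrow and correlational, so let your own viability plate decide.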